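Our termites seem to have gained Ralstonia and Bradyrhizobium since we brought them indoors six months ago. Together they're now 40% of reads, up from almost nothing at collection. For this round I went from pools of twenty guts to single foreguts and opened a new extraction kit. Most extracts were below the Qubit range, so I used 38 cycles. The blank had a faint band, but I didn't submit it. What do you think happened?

Most likely you're sequencing reagent contamination. Ralstonia and Bradyrhizobium are classic kit contaminants, and a single foregut holds very few bacteria compared with twenty whole guts, since most live in the hindgut. With so little template, 38 cycles will readily amplify the background, as your blank suggests.

There are three explanations to consider, likeliest first:

1. The DNA came from the kit, water or PCR reagents. If so, the same sequence variants should appear in the blank and be proportionally most abundant in the weakest extracts. More input is the main fix, because even your old kit might have done this with single foreguts.
2. They are minor foregut residents previously swamped by hindgut bacteria. Foreguts should then contain substantially more copies of these variants than blanks do, and you'd need to compare the same gut region across dates.
3. They really increased indoors, perhaps from water or nest material. I'd only believe this if they were also abundant in whole gut pools prepared as before.

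Sequence that blank if you still have it or its extract. For a quicker indication, run 16S qPCR on the blank, a no-template control and your old and new extracts. Samples within about three cycles of the blank could contain considerable background. A positive extraction blank with a much cleaner no-template control points to the extraction step.

To test the effect of captivity, prepare three to five pools of twenty whole guts using your original protocol and cycle number. Split some homogenates between the old and new kits if possible, and sequence them alongside your collection DNA, a mock community and two or three blanks per kit. If you need foreguts specifically, pool ten to twenty, elute in 30 to 50 µl and aim for 30 cycles or fewer.

I wouldn't just delete the two genera and analyse the remainder, since other contaminants probably came with them. With several sequenced blanks, the R package decontam can help identify those.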